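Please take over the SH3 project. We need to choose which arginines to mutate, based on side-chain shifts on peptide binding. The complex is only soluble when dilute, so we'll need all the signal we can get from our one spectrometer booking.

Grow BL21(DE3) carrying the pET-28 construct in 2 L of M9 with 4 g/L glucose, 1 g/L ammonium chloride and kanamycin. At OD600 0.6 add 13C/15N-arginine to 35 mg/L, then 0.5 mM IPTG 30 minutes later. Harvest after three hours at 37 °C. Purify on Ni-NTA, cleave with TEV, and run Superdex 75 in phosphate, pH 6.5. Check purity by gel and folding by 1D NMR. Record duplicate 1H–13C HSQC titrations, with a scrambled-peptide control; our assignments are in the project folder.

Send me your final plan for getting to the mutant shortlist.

The shortlist depends on seeing every arginine side chain in a dilute sample, so the costliest failure would be pure, folded protein that gives weak spectra. The gel and 1D spectrum would look normal with poor labelling, while duplicate and scrambled-peptide titrations would share the same weakness.

Label scrambling is one possible cause, but glucose and ample ammonium largely suppress the main pathway that breaks arginine down to glutamate. Dilution by newly made arginine also matters, because BL21(DE3) can synthesise its own. Supplied arginine inhibits the first biosynthetic step, so an auxotroph should be unnecessary, but that inhibition lasts only while the supplement does.

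The dose therefore matters. As a rough estimate, growth from OD600 0.6 to between 1.5 and 2 adds 0.4 to 0.6 g of dry cells per litre. At about 5% arginine by weight, that consumes 20 to 30 mg/L, before allowing for polyamine synthesis. The planned 35 mg/L leaves little margin, especially if weighed as the hydrochloride. If it runs out, the cells will continue making SH3 with unlabelled arginine, and signal will fall in proportion. Peaks already broadened by binding could disappear, hiding the most interesting residues.

Overlap among arginine side-chain peaks is less worrying, since assignments exist and a small domain contains few arginines. The scrambled peptide addresses nonspecific binding. Shifts can be indirect, but the mutants will test that.

The final plan has two changes. First, raise labelled arginine to roughly 150 to 200 mg/L, added at the same point. Second, measure intact mass before the booking, expecting about 10 Da extra per fully labelled arginine and aiming for at least 90% incorporation. Then run the titrations as written and shortlist arginines with reproducible, dose-dependent shifts or broadening beyond the scrambled control. Depletion at the original dose is plausible rather than certain, but I am fairly confident that this protection is worthwhile with only one booking.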